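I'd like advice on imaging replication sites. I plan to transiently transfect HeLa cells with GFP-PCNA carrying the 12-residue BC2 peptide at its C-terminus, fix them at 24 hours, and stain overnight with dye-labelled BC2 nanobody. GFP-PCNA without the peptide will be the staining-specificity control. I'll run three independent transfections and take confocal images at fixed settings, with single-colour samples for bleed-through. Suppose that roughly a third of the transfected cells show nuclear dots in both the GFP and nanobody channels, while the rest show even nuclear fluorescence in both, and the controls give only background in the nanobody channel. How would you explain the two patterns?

PCNA is the sliding clamp for replicative DNA polymerases. During S phase it is loaded onto DNA and concentrates at replication sites, whereas in G1 and G2 it is mostly dispersed through the nucleoplasm. An asynchronous HeLa culture has roughly a third of its cells in S phase, so a mixture of dotted and even nuclei in about these proportions is expected.

One possible concern is that the BC2 peptide changes the folding or solubility of the fusion, producing aggregates that both channels would faithfully report. To overturn the interpretation, it would have to create dots in a large share of cells. That is unlikely for a short, largely polar peptide added to a protein that already tolerates GFP. Aggregates would also tend to appear as irregular, bright clumps in the highest expressers, with no reason to match the S-phase fraction. The planned control provides a direct comparison, since GFP-PCNA without the peptide should show the same two patterns in its GFP channel.

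Transient overexpression could also hide foci beneath a large soluble pool, making some replicating cells look uniform. This may lower the count among the brightest cells, but a dotted fraction near one third suggests that the loss is small. Nonspecific staining and bleed-through are poor explanations because the control lacking the peptide contains GFP yet gives only background in the nanobody channel.

The two patterns are therefore best explained by cell-cycle stage. Dotted nuclei belong to S-phase cells with PCNA at replication foci, typically fine and numerous early on, peripheral and perinucleolar in mid S phase, and fewer and larger late. Evenly fluorescent nuclei are mostly in G1 or G2. Agreement between the channels shows that the nanobody specifically detects the tagged PCNA in both states. A short EdU pulse could confirm individual assignments, but the plan is sound as it stands.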